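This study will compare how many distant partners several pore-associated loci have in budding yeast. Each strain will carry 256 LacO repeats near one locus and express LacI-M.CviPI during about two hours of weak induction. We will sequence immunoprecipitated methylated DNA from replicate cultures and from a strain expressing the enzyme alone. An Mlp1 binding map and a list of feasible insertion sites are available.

The data arise as the array-bound enzyme leaves stable marks on accessible DNA that it encounters. A count therefore reflects the array's reach as well as the locus's associations. Within about 3 kb of a pore anchor, expect a several-fold or greater shortfall, probably from restricted movement. Comparing counts regardless of position could merely rank our insertion sites.

1. We will measure from every candidate site to the nearest Mlp1 peak on either side and select similar offsets of about 7–9 kb for all loci.
2. We will count reads per nucleosome-depleted region and call gains over the control at log2 fold change above 0.7 and adjusted P below 0.05. Calls beyond 30 kb or on other chromosomes will count as distant.
3. Every count will be reported with its offset. Any close array will be moved past 6 kb before its locus is described as having few partners, however strong its local methylation.

The chosen range rests on limited evidence, and local context may contribute. We will check key differences using a second insertion.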